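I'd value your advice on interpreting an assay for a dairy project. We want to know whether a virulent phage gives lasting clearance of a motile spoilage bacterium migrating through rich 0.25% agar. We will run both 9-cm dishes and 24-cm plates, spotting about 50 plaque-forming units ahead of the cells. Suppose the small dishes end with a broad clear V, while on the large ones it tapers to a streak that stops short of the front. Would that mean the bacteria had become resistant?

That pattern would not establish resistance. With E. coli and T4 or T7, or P. aeruginosa and phiKZ, in LB soft agar, the V typically closes as its flanks rejoin, and a narrow infection continues at the front. Your pair may behave similarly, with the small dishes simply ending first.

The streak's stopping needs its own check, because low doses can fail to establish transport. Repeat the large plates with a series from a few to at least 10,000 plaque-forming units and a no-phage control. Start the cells near a corner, put phage about 2 cm ahead, add mineral oil an hour later, and image for about two days. Assay streak tips for phage. Also isolate cells from the front and compare their susceptibility with that of the starting culture.

If higher doses give a persistent streak with phage at its tip, conclude that the V is temporary but infection travels on. Claim resistance only if the isolates show it, and in either case do not report the broad V as lasting clearance.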